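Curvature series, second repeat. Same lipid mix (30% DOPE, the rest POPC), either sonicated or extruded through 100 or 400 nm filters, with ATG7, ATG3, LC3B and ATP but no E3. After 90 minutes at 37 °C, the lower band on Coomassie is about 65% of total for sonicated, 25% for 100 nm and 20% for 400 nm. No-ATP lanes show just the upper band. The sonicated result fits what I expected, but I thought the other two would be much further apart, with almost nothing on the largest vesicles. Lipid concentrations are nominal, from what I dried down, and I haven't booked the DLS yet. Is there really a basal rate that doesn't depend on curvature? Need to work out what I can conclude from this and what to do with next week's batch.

I can't claim a curvature-independent rate from this, because that shared 20% may not be lipidated. ATG7 and ATP make soluble AMPylated LC3B, which can run with LC3B-II and needs no membrane. My no-ATP lanes lack both species, so I'll first run no-ATG3 and no-liposome controls. A lower band there points to AMPylation, but I can't just subtract it, since productive reactions may consume it.

If it appears, I'll spin reactions at about 180,000 g for 30 minutes before adding sample buffer, run equal proportions of pellet and supernatant, and divide the pellet's lower band by all LC3B in both. Sonicated vesicles can pellet poorly, so I'll check recovery with a fluorescent lipid and spin longer or float them if needed.

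The extruded samples may also be more alike than their labels suggest. A 400 nm filter gives a broad distribution, often averaging well below the pore size, while 100 nm filters tend to give vesicles slightly above it. Or both are too flat for ATG3, whose preference shows most strongly below about 100 nm, and 30% DOPE leaves enough packing defects for slow lipidation. Accessible lipid is another unknown, although multilamellarity would lower the 400 nm signal, so correcting for it could close the gap further. For now, I can say that sonicated vesicles give more ATP-dependent conversion at equal nominal lipid. Two repeats don't separate 25% from 20%.

Next week I'll split one lipid mix, freeze-thaw the portions for extrusion five to ten times, use 21 passes and add a 50 nm sample to cover the steep part of the response. I'll spin the sonicated sample to clear debris and match concentrations by phosphate assay after preparation. I should book the DLS now for the day of the reactions, remembering that it can miss small vesicles among large ones.

If the 400 nm signal is real lipidation, I can deplete small vesicles by loading that batch with sucrose, diluting into iso-osmotic buffer and pelleting at about 20,000 g, then compare the washed pellet with unfractionated material at matched lipid. If activity drops, small vesicles were contributing. If it persists, a basal rate becomes plausible, and cryo-EM would check what sizes remain.

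I'll also sample at 0, 10, 20, 40 and 90 minutes, since the sonicated reaction may be levelling off, and include a PE-free control. Then I can plot initial lipidation rate against measured diameter. If I need cleaner contrast, I'll try 20% DOPE.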